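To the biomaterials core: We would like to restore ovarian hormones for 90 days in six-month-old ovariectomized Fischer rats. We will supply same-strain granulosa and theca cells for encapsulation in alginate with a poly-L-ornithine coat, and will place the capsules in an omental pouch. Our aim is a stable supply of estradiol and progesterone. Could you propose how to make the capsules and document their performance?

Your design asks a material to surround living cells for months inside an animal. Over that time the material may itself change, and cells can survive in altered surroundings while delivering less of one product. A good first month and a healthy explant could then persuade you that the supply was stable when it was dwindling.

For you, the material is the alginate gel and the vulnerable product is estradiol. With the usual calcium crosslinking, it can start falling around day 40-60, although progesterone holds, FSH and LH stay suppressed, and the capsules remain intact with viable cells. Calcification is a possible but unproven explanation. Labs' results differ for unknown reasons, and uncoated calcium beads under the skin can sustain estradiol for 12 weeks, so your own implants need testing.

We propose two otherwise identical batches, gelled with calcium chloride or strontium chloride. Strontium may prevent the decline, though the evidence is thin. We would choose its concentration by piloting integrity, viability and secretion. Please include ovary-intact rats and empty-capsule controls for each crosslinker.

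Measure estradiol weekly through day 90, alongside the other hormones, and send us early and late explants for von Kossa staining. If mineral deposits and falling estradiol appear only with calcium, the gel is implicated, and we would make your later batches with strontium.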